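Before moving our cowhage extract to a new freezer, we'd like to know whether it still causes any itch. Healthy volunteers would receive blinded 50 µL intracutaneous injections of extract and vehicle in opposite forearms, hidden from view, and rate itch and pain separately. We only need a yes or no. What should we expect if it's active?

Giving an agent by a new route can add effects by exposing other cells. Injected cowhage does this, producing about 14 cm² of flare where spicules give about 1 cm², probably through deeper mechano-insensitive C-fibres. Anyone needing injected itch without flare should choose β-alanine or low-dose BAM8-22.

Your question, however, is only whether this extract itches, and the answer is the same whichever fibres join in. Expect an active batch to itch more than vehicle, with some pain and spreading redness. Run it as planned, collecting 0–10 ratings every ten seconds for six minutes, and compare peak itch between arms.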